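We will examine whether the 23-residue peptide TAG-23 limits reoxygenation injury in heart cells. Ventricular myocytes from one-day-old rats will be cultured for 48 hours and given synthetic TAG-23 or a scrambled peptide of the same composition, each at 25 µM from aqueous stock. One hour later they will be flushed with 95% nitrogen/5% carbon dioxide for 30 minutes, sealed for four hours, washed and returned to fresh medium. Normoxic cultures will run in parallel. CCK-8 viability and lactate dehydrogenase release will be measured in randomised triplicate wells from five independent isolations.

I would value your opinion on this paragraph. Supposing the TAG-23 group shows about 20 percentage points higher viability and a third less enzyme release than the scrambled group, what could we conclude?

Higher viability with less enzyme release suggests that TAG-23 protects these myocytes, since metabolic activity and membrane integrity agree. The gap could instead arise if the scrambled peptide were harmful. However, it would need to cause substantial injury despite matching TAG-23 in composition, charge, dose and solvent. That is unlikely, and toxicity on that scale should be evident in the parallel normoxic cultures given the same peptides. The straightforward reading therefore holds. If the difference is consistent across the five isolations, you can conclude that pretreatment with 25 µM TAG-23 limits hypoxia–reoxygenation injury in cultured neonatal rat myocytes in a sequence-dependent manner.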